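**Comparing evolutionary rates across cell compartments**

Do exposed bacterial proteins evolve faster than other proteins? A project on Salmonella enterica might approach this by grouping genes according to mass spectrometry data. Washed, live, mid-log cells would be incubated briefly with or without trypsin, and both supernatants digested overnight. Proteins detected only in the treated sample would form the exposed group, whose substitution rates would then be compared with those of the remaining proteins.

The rate comparison is only as good as the grouping. In live Salmonella enterica, the secreted regulator FlgM and, in some strains, the secreted Sip proteins are recovered after trypsin treatment but go undetected in digested controls. They would enter the exposed group automatically, and selection acting on secreted proteins could be mistaken for an effect of surface exposure. Since the mechanism remains open, moving them to the unexposed group is equally unjustified.

Audit the groups before calculating rates. Annotate each hit as surface-anchored, secreted or cytoplasmic, and examine ribosomal proteins and elongation factor Tu for lysis. Then, separately for each strain, compare known secreted proteins between treated and control samples. Similar amounts permit normal subtraction of those proteins. Absence from both leaves the audit uninformative until secretion is demonstrated. Detection with trypsin alone means that subtraction should not decide location.

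Place such secreted proteins in a third group, reported as showing protease-dependent recovery. Build the exposed group from candidates supported by independent evidence, such as immunolabelling of intact cells, and run the rate comparison on that set.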